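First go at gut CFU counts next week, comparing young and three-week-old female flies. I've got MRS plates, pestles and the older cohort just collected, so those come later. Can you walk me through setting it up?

Use next week as a practice run, then collect fresh young females so that both ages are plated together in three weeks. Otherwise age is confounded with plating day.

1. Keep at least three vials per age, matched for density and mating, and flip every two days. If the food turns slimy, as it can with virgins, flip both ages daily rather than adding Nipagin, which can itself alter the microbiota. Sample both ages at the same interval after flipping, say 24 hours, because fresh food lowers counts considerably.
2. Take 10 to 15 females per age, with the young ones five to seven days old. Dip them in 70% ethanol for 30 seconds and rinse twice in sterile PBS.
3. Dissect with clean forceps, consistently keeping or removing the crop. Grind each gut in 200 µl PBS with a fresh sterile pestle.
4. Make tenfold dilutions to 1:1,000, or 1:10,000 for old flies, and spread 100 µl of each, including the neat sample. Plate PBS and the final rinse as controls.
5. Incubate at 30°C for two to three days, rechecking on day five. Aerobic MRS grows the common lactobacilli and many Acetobacter.
6. Count plates with 30 to 300 colonies. CFU per gut is the count multiplied by the dilution factor, then by two. Compare log counts, accounting for vial.

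Expect hundredfold differences between flies, and some young guts with no colonies. Record those as below detection rather than discarding them.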